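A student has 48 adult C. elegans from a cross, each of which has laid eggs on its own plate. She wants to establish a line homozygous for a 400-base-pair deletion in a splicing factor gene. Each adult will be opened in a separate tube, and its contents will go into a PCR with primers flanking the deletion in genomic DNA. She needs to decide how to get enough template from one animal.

Most people would first try warm detergent and proteinase K, and here that is right. Digestion opens a worm slowly, which probably gives nucleases time to cut its RNA. The fragments still count toward yield, so the damage is easily missed, and work needing intact RNA calls for bead milling undigested worms. These bands, however, will be copied from genomic DNA, so RNA damage cannot change them. Digest each adult as usual, heat-inactivate the proteinase K, and run the PCR with known genotypes as controls. Keep plates whose parent gives only the deletion band.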